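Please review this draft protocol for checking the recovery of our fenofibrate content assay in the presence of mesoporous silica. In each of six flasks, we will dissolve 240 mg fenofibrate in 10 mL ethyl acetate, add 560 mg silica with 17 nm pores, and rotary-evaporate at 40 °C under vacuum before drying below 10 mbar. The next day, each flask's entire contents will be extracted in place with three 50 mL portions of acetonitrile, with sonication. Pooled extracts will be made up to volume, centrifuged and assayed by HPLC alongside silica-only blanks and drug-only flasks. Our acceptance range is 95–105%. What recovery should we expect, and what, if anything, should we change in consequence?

We start with 240 mg of drug in 800 mg of solids, a 30% loading. To recover much less than we added, we need the drug to leave the flask, change chemically or stay on the silica.

Fenofibrate has negligible volatility at 40 °C, even under this vacuum. Its hindered ester should also survive a night on dry silica without added acid or base. Fine powder can bump during evaporation, but we would need to lose about 40 mg of loaded solid to reach the lower limit, which should be visible in the trap. Uneven loading and crusts on the glass do not matter, because we extract the whole flask in place.

Retention is the strongest candidate. Suppose the drug spreads over the large internal surface, hydrogen-bonds to silanols through its carbonyls, and remains behind when we remove the liquid. That could happen in a nonpolar solvent, or with a basic drug. Here we have a neutral molecule with no hydrogen-bond donor, facing an enormous excess of acetonitrile, which competes for those sites and dissolves it well. Even if everything enters the first portion, we reach only 4.8 mg/mL, comfortably below saturation. Nor should it be physically trapped, since 17 nm pores are roughly ten times its length, and any drug plugging them will dissolve.

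That leaves liquid held up in the powder. If we allow a generous 2 mL after each 50 mL extraction, we carry over 4% each time, leaving less than 0.01% after three rounds. Even if all the silica reaches the volumetric flask, its skeleton occupies about 0.25 mL, a bias below 0.2%. The silica blanks cover chromatographic interference, and the drug-only flasks reveal general handling losses.

We should expect essentially 100% recovery, within ordinary assay scatter of a percent or two. There is little risk of the silica taking us outside 95–105%, and we can run the protocol as drafted.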